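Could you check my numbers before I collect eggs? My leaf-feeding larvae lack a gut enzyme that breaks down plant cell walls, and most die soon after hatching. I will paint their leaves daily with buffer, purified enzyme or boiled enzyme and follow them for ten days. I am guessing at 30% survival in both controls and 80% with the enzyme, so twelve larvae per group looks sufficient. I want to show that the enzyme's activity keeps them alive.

Plan for the boiled group to survive better than the buffer group. Your larvae struggle to reach the protein inside leaf cells, so even a little on the surface can be valuable food. Comparing active enzyme with buffer would credit that benefit to catalysis.

Add a fourth group given an equal mass of serum albumin, and use the same wetting agent throughout. Pilot both protein controls if you can, because the evidence for this partial rescue is narrow. Otherwise, assume the midpoint of 55%.

For 80% power at two-sided α = 0.05, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the survival proportions. You need about 52 per group for 55% against 80%, and 58 for 30% against 55%. Try values on either side, since 65% against 80% takes about 135. With m larvae per dish and within-dish correlation ρ, multiply by 1 + (m−1)ρ.

Verify that the boiled stock is inactive and that the active stock works in the wetting agent and gut. Fit a Cox model clustered by dish. Active against boiled estimates catalysis, and albumin against buffer estimates the protein benefit.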